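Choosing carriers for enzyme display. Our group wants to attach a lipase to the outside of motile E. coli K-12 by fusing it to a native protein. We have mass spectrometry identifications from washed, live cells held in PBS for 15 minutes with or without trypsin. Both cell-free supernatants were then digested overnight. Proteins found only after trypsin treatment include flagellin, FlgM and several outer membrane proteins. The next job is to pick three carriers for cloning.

Remove soluble exported proteins, including FlgM, from the carrier shortlist even when the control lacks them. Subtraction assumes that secretion contributes equally to both tubes, but trypsin can change what is released or recovered. A fusion chosen that way could end up floating in the medium.

1. Label every hit as surface-anchored, secreted or cytoplasmic before comparing tubes. A carrier needs an attachment, which this comparison cannot demonstrate.
2. Record secreted, trypsin-only hits as showing protease-dependent recovery. Briefly incubated, washed cells may yield almost none of these proteins without trypsin. The overnight digest makes incomplete digestion an unlikely explanation, but says nothing about location.
3. Inspect ribosomal proteins and elongation factor Tu in each sample, because lysis also adds false candidates. An exported protein that does not track these markers may still be unattached.
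4. Choose carriers with independently known anchors, then confirm that lipase activity stays with washed cells.

The FlgM pattern rests on limited Salmonella evidence and is inferred for E. coli. Immunoblot pellets and supernatants to follow its release in our strain.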